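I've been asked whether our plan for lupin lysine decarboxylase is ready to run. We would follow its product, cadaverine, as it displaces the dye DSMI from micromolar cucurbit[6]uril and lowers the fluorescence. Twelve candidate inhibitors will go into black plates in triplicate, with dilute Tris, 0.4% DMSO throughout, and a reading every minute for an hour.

One ingredient is there purely as a carrier, never varies, and is far more concentrated than anything we care about. Slight chemical preferences add up at that excess, and no comparison between wells will expose them. I'm reminded of getting DNA into wall-free Ilyonectria fungal cells, where the customary supporting sugar, sorbitol, nearly fails and mannitol works. Nobody knows why, so all I take from it is that a background ingredient can decide the outcome.

Our carrier is DMSO, at about 56 mM, and here the mechanism is known: it competes with DSMI for cucurbit[6]uril. Changing the enzyme doesn't change that. Wells would start dim and barely move, and I could discard twelve compounds without having tested any properly.

So it isn't ready. In the ornithine decarboxylase version, about 0.056% DMSO halves the signal, which suggests we'd keep only an eighth, however well the vehicle is matched. I'll titrate DMSO against the reporter in our buffer, with and without saturating cadaverine, expecting a limit near 0.005%. Soluble compounds will be made up in water. The rest will react without reporter, and I'll dilute timed aliquots at least eightyfold into it, once standards confirm that the diluted cadaverine is detectable.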